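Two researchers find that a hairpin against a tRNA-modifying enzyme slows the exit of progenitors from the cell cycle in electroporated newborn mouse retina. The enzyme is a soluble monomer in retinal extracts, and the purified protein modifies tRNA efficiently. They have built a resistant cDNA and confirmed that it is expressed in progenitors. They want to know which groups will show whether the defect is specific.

A conventional rescue is appropriate. Adding back one protein can mislead when it needs a partner to remain soluble or active, in which case the partner should be supplied too. This enzyme is a soluble monomer that works by itself, so there is no second subunit to provide.

Compare a non-targeting control, hairpin plus empty vector, and hairpin plus resistant cDNA, and check the cDNA without knockdown for overexpression effects. Recovery toward control supports specificity. Continued failure at suitable expression levels is reasonable grounds to suspect an off-target effect.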